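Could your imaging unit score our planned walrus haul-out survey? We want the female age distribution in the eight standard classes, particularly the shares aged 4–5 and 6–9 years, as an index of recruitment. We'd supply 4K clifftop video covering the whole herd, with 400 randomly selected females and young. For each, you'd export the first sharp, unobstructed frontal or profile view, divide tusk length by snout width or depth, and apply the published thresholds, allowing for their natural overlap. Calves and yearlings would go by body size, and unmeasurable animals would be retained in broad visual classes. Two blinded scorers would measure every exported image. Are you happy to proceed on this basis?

Dividing tusk length by a snout dimension cancels distance and magnification, so animals at different ranges can be compared. Whole-herd coverage and random selection address the tendency of age groups to cluster, while retaining unmeasurable animals avoids silently dropping them. Body size is a sensible guide for calves and yearlings, whose tusks are barely visible.

The thresholds, however, describe tusks seen at their full length, whereas your camera looks down on animals holding their heads at many angles. A frontal view can be sharp and unobstructed while the tusks point partly towards or away from the lens. They then look shorter, but the snout's width does not change. A tilt of 30 degrees out of the image plane reduces the ratio by about 13%, and 45 degrees reduces it by about 29%. Profiles are less sensitive to nodding, but viewing from above or rolling the head still shortens the tusk without necessarily shrinking the rounded snout in proportion.

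This error runs mainly towards younger ages. Some females aged 6–9 would be scored as 4–5, and older females would move into 6–9. Those classes would also lose animals downwards, so the net bias is uncertain, but a large adult pool could substantially inflate apparent recruitment. Allowing for natural overlap does not correct a directional shift. Nor would two blinded scorers expose it, since both would measure the same shortened tusk and could agree perfectly. Fortunately, video lets us wait for a better pose.

We would proceed with the frame selection rule changed. We would follow each selected animal and export a frame in which the tusks lie approximately parallel to the image plane, using their greatest apparent length during a head movement as a guide, with the snout squarely frontal or in profile. Animals that never offer such a view would stay in your broad visual classes.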